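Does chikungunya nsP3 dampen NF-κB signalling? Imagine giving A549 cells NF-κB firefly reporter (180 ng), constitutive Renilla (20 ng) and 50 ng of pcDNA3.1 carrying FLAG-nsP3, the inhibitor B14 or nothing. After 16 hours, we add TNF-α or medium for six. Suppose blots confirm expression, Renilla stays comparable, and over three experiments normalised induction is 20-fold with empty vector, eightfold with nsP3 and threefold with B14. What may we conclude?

We may conclude that nsP3, expressed in A549 cells, dampens TNF-α-induced NF-κB reporter activity. Induction falls from 20-fold to eightfold, a reduction of about 60%, compared with 85% for B14.

The empty vector shows that the pathway responds well, B14 shows that the assay detects inhibition, and the blots confirm that the proteins were made. Since the empty vector makes no comparable protein, we might ask whether the mere burden of producing nsP3 lowers the signal. For that to explain our result, the burden would have to cut stimulated firefly output by more than half while sparing Renilla. Yet both luciferases depend on the same transcription and translation machinery, and Renilla stays comparable, so there is no sign of a general loss of expression or viability. The dose is also modest, at 50 ng out of 250 ng of DNA. Moreover, we measure induction as a ratio between stimulated and unstimulated cells carrying the same plasmid, so a burden common to both largely cancels. General overload is therefore an unlikely explanation for a drop of this size.

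Under these conditions, nsP3 is a partial inhibitor of the NF-κB response to TNF-α, acting somewhere between the receptor and NF-κB-driven expression, with a smaller effect than B14 at the same plasmid dose.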